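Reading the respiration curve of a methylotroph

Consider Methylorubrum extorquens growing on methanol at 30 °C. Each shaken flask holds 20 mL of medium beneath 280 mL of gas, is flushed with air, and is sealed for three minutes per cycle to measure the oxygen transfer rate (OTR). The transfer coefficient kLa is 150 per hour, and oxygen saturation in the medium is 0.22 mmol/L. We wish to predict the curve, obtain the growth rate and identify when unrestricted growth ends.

The expected shape depends on the feed gas. When it contains only a few percent oxygen, respiration can remove an appreciable share of the headspace supply, and OTR tends to round into its plateau over hours. These flasks receive air, so depletion is usually negligible. The ordinary construction, an exponential rise ending in a sharp corner, is appropriate.

Begin with the ceiling. Transfer obeys OTR = kLa × (C* − C), where C* is the saturation concentration and C is dissolved oxygen. As the population grows, C falls and transfer keeps pace with demand. Once C is near zero, no further increase is possible. The maximum is therefore 150 × 0.22, or 33 mmol/L/h.

A short balance supports treating C* as constant. At that maximum, one closure consumes 33 × 0.020 × 0.05, or 0.033 mmol of oxygen. By the ideal gas law, the headspace holds about 2.3 mmol, so the loss is only about 1.4% at peak demand.

Next, draw the rise as OTR = OTR₀ × exp(μt), where OTR₀ is the rate at the start of exponential growth and μ is the specific growth rate. Continue it until it meets the ceiling at t = ln(33/OTR₀)/μ, and then draw a horizontal line. The trace will drop when the methanol runs out, which may happen before the ceiling if little was supplied.

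Once measurements are available, plot ln(OTR) against time. Omit the lag and any noisy early readings, and fit the straight portion up to the corner. Its slope is μ.

Finally, read the start of the plateau as the onset of oxygen limitation and the end of unrestricted growth. The usual confirmation is a second flask with a larger fill, which should reach a lower plateau sooner. The corner time can be reported as it stands.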